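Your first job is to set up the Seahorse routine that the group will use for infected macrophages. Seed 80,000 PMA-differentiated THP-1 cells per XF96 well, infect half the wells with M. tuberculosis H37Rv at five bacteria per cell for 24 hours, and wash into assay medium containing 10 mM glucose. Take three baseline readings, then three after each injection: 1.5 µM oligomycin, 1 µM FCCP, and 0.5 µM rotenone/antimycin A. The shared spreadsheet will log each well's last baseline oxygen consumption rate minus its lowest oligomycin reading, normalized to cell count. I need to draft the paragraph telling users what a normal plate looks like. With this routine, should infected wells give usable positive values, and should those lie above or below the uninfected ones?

The logged difference is ATP-linked respiration, so I need to know whether infected cells still make appreciable ATP in their mitochondria. Infection can raise nonmitochondrial oxygen consumption and proton leak, but both appear in the two readings and largely cancel if steady. FCCP comes afterward, so its dose can't affect this number.

The direction depends on burden. A light or harmless challenge can leave respiration intact or raise it through extra energy demand, while a heavy, virulent one impairs mitochondria and eventually kills cells. Five live H37Rv per cell for 24 hours is substantial for THP-1 cells, so I expect suppression to dominate. I wouldn't expect wholesale death that early, and the survivors should retain some oligomycin-sensitive respiration. With 10 mM glucose available, they also aren't forced to rely on their mitochondria.

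Could the bacteria make up the difference? The inoculum is 400,000 per well, but each consumes very little oxygen compared with a macrophage, so that seems unlikely. Too few macrophages would bury the signal and too many would deplete the chamber's oxygen, but 80,000 is an ordinary working density. Likewise, 1.5 µM oligomycin is normally enough for full inhibition. Choosing the lowest of three readings adds a slight positive bias, which matters only near zero.

Normalization is the remaining risk, because infected cells may detach during washing, and dividing by the number seeded would exaggerate the suppression.

I'm confident of positive values and fairly confident of the direction, though I can't specify the size of the gap. I would write: "On a normal plate, oxygen consumption falls after oligomycin in both groups. Infected wells should give usable positive values, generally below those of uninfected wells on the same plate. Normalize to cells counted in each well after the run."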